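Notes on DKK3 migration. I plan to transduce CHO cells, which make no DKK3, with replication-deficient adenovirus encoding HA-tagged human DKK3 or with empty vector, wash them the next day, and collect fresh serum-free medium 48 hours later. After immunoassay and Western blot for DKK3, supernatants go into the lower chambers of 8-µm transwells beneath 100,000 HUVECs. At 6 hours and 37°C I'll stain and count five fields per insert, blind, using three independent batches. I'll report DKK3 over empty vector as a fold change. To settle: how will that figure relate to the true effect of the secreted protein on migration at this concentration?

Let's start with what we count: nuclei or cells that have reached the underside of the membrane in six hours. That responds to attraction, general motility and attachment, but hardly to proliferation in so short a time. If DKK3 did nothing, we would still see cells crossing, because CHO cells release their own factors, but both supernatants carry that background and the ratio should sit near one.

Could leftover adenovirus give us a false signal by making the HUVECs express DKK3 themselves? We have washed away most of the inoculum, and the vector cannot multiply in CHO cells. Whatever remains must diffuse up through the membrane, enter the HUVECs, reach their nuclei and produce protein early enough to change migration within six hours. Expression is barely starting by then, so a small residual dose would yield very little beside 48 hours of accumulated CHO secretion. Any response to the particles themselves is shared with the empty vector.

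Could the medium otherwise mimic or hide an effect? Heavy expression might stress the producers and change what else they release, but that would probably need a substantial difference in cell health, and nothing here suggests one. Background attractants would hide DKK3 if they already drove migration close to its maximum. With serum-free medium and a short assay, we would expect only a minority of the 100,000 cells to cross, leaving room for an increase.

So the fold change should be a fair estimate of the effect of secreted, HA-tagged DKK3 at the concentration we measure, with no substantial inflation from viral carryover. We can run it as planned and report it as the effect relative to control CHO-conditioned medium, alongside the immunoassay concentration.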